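Can an ingredient appear to work when something else is responsible? Tiny disks of lipid and protein are used to carry a growth signal to mouse blood progenitor cells. Empty disks also raise cell numbers, for reasons unknown. Comparing loaded disks with buffer therefore awards the signal some growth that its vehicle supplied.

In a test tube, a shortened form of the enzyme HUWE1 builds ubiquitin chains when given a partner protein that normally hands it ubiquitin. Yet a partner incapable of carrying any can also serve. Leaving the partner out therefore cannot prove a handover. Both comparisons remove a whole package to test one of its properties.

**Exercise**

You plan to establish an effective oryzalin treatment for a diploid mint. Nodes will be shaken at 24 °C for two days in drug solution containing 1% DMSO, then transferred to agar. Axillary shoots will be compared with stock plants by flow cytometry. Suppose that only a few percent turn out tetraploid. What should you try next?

**Solution**

The stock plants miss the entire treatment, so the comparison cannot say which part acted. Oryzalin corresponds to the growth signal or the handover, while the agitated solvent bath corresponds to the disk or the partner's presence. If the bath doubles chromosomes, you could mistake an ineffective dose for a promising one and waste months extending the soak.

In one shrub species, shaking with solvent does yield tetraploids and mixoploids without any drug. Stress is an untested explanation, and in mint the effect is only a suspicion. Still, a low yield cannot be assigned to oryzalin until you have checked.

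Repeat with several concentrations, including zero, holding DMSO at 1% and keeping shaking and subculturing identical. Measure ploidy as well as survival in every group, aiming for sixty shoots each, one per node. A working drug should give yields that rise, or level off, well above the zero-dose yield. Pursue the concentration that most clearly exceeds it.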